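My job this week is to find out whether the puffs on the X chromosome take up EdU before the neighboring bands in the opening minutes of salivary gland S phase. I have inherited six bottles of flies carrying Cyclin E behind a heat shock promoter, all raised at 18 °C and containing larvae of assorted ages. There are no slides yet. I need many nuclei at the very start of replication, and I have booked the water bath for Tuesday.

Each EdU pattern records how far a nucleus has traveled since entering S phase, so matching patterns require nearly simultaneous entry. A standard 37 °C shock gives late, staggered starts, perhaps because transcription shuts down and returns unevenly. I will therefore set Tuesday's bath to 35 °C, heat for 30 minutes, and take out glands after 70–90 minutes at room temperature. Only larvae nearing pupation will do, as younger ones are still replicating on their own. The timing may vary between stocks, so a short time course comes first.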